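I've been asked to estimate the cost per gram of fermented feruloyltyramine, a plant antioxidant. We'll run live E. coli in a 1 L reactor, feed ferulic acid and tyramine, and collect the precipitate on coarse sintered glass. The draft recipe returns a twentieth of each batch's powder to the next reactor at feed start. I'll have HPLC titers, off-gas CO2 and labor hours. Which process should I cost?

The usual move is to credit seeding with healthier cells, more product and an easier harvest, but that books savings I shouldn't expect. Seeds remove the spike in dissolved product, yet respiration still dips, the titer is no higher, and the filter clogs more readily. The evidence is just one run, so I won't put a number on the lost time. Seeds earn a budget line only if our own side-by-side cultures filter well and show a higher titer with them. I'll cost a batch that precipitates unaided and is filtered on harvest day.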